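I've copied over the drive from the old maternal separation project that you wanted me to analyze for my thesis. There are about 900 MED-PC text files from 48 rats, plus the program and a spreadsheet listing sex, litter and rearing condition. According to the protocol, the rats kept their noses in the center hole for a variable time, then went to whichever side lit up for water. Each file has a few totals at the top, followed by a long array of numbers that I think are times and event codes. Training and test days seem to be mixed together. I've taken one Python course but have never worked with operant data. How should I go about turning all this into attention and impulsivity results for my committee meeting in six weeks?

Aim for one table with a row per trial, since every result will come from that. Start with the MED-PC program (the .MPC file), which is readable text and defines the array. Values often pack time before the decimal and an event code after it, but confirm that and the time units. Also check whether leaving the center early aborts the trial, resets the timer or just pauses it, because that determines what counts as impulsive.

- In week 1, list the event codes and decode one session by hand. Work on a copy of the data.
- In week 2, write a Python parser, reading values as text to preserve the codes. Check your counts against each file's totals, and watch for files containing several sessions.
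- In week 3, merge in the rat spreadsheet and separate training from testing using dates, program names and hold settings. Fix your exclusions (including correction trials, beam flicker and long absences), primary measures and split between short and long holds before looking at groups.
- In week 4, calculate and plot each rat's scores. For impulsivity, report two counts per trial at short and long holds: early withdrawals with a quick return to center, and early side entries. If leaving only pauses the timer, the quick returns can be several times more frequent and reveal differences that side entries miss, especially at long holds. For attention, use accuracy, omissions and reaction time variability, including skewness, since errors may be rare. Time from light onset to center exit separately from travel to the side, so slow movement doesn't look like inattention.
- In week 5, fit mixed models to the per-rat scores in statsmodels, with rearing and sex as fixed effects and litter as a random effect. For scores split by hold, add hold, its interaction with rearing and a random effect for rat. Separation is usually applied to whole litters, so your 48 rats aren't independent. If the models won't fit, compare litter means.
- Keep week 6 for slides and overruns. A task diagram, training curves and one figure each for attention and impulsivity are enough.

If center exits weren't recorded, use early side entries and say that they capture only completed premature responses. If the codes still make no sense after a few days, bring me the program and one data file. The header totals can supply preliminary results once we know what they count.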